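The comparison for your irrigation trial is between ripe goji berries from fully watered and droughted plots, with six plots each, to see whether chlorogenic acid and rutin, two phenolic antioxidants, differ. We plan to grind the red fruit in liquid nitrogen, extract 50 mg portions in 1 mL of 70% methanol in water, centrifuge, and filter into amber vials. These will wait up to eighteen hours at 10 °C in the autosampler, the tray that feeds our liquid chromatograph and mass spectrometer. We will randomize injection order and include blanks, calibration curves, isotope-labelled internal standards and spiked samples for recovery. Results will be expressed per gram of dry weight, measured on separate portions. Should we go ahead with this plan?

Ripe goji berries are rich in sugars, polysaccharides and red pigment, so what actually ends up in the vial? Chlorogenic acid and rutin both dissolve adequately in 70% methanol, and twenty volumes of solvent is generous. The pigment is mostly zeaxanthin dipalmitate, which is far too greasy for that mixture and should stay largely in the pellet, along with most large polysaccharides and protein. I therefore expect little to settle out on cooling. Even ten milligrams of sugar in a millilitre is well below saturation.

Could either compound decay during eighteen hours of waiting? Chlorogenic acid can oxidise or rearrange into its isomers, mainly with heat, alkali or active enzymes, while rutin needs harsher conditions or an enzyme to shed its sugars. Frozen grinding holds the enzymes back, methanol then suppresses them, and the mildly acidic extract sits cool in amber glass. Any slight drift would be spread over both treatments by the randomized order.

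Might droughted fruit give a different signal for the same amount? It could carry more sugar and salts, which suppress ionisation. Those mostly leave a typical reversed-phase column well before the phenolics, and labelled standards experience essentially the same suppression as their matching analytes, so the ratios hold. Losses to the pellet or filter should show up in the recovery samples, and carryover in the blanks.

That leaves water, since drier berries could look richer simply by being less diluted. Expressing results per dry weight removes this, and using separate portions spares the analysed material from drying. Does the fruit's water alter the extraction? At 80% versus 70% moisture, a portion contributes forty versus thirty-five microlitres. That changes the total volume by about half a percent, which is negligible beside the likely variation among six plots.

None of these looks capable of distorting the irrigation comparison, and I am confident that the method suits these two compounds. You can go ahead with the plan as written.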